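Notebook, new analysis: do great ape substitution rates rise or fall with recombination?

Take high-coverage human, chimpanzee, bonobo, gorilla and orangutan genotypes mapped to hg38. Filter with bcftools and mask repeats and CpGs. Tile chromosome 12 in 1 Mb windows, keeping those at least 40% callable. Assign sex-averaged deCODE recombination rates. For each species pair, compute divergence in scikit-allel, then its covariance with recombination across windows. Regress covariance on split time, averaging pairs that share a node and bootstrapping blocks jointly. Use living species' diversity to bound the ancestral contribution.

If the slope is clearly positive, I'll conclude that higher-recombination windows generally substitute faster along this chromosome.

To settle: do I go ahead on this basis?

Divergence in a window is roughly twice the split time multiplied by the local substitution rate, plus diversity in the ancestral population. Its covariance with recombination should therefore grow with split time if substitution rate and recombination covary positively. Averaging by node and resampling jointly deal sensibly with shared branches.

Several concerns look minor. Hotspots move quickly, but megabase-scale recombination is reasonably conserved among apes, so the human map is serviceable. Masking and high coverage limit mapping errors and CpG effects. Biased gene conversion alters real substitution rates, so it does not undermine a claim about substitution.

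Ancestral diversity matters more. Linked selection makes it rise with recombination, and it enters the slope if deeper ancestors had larger populations. Living species provide an imperfect bound, but they include diverse gorillas and orangutans, so a slope well beyond that allowance would be reasonably persuasive.

The larger gap lies between a positive covariance and the word "generally". Covariance is dominated by windows far from both means. The ends of chromosome 12 have high recombination, and ape subtelomeric regions also tend to have elevated divergence and unusual base composition. Out of roughly 130 windows, perhaps 15 to 20 terminal ones could supply most of the covariance while the interior is flat or even slightly negative, although findings on a negative interior trend are mixed. Their excess substitutions would accumulate with time, giving a clean slope that passes the ancestral check. The bootstrap could also look reassuring, because most resamples would still contain terminal blocks. The callability filter would not reliably remove them, since the effect extends megabases into unique sequence.

I think this is a substantial risk to the wording, though an interior relationship may well exist. Go ahead with one precaution: repeat the regression after excluding a prespecified stretch, roughly 10 Mb, at each end. Draw the general conclusion only if the slope remains clearly positive, and otherwise report an association that depends on the chromosome ends.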